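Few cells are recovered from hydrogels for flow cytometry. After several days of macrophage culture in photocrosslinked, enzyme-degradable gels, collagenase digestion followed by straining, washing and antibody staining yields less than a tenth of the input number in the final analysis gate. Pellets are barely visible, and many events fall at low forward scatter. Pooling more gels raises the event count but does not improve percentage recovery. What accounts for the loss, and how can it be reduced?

Most likely, cells are lost through incomplete digestion and washing, with death contributing to the low-scatter events. Since pooling doesn't help, the loss is proportional. To locate it, count viable cells with a nuclear dye after digestion, straining and staining, and inspect the strainer.

1. Cells may remain in gel fragments that get strained out. Mince the gels and digest in 1 to 2 mg/mL collagenase in calcium-containing HBSS at 37 °C, mixing gently until no fragments remain, usually 30 to 60 minutes.
2. Macrophages stick to plastic and pellet poorly from viscous digests. Dilute tenfold in cold PBS with 1% BSA and 2 mM EDTA, spin at 400 g for 8 minutes in low-binding tubes, and leave 50 µL behind. Minimize washes and rinse the strainer.
3. Cells may have died before harvest. Run live/dead staining on intact gels on day 1 and at harvest. If they die early, reduce light dose or initiator. THP-1 differentiated on plastic can survive poorly in photocured PEG even at doses that monocytes tolerate, possibly through sensitivity to radicals. If that's your setup, try encapsulating monocytes and differentiating them in the gel with 200 nM PMA for 72 hours. This may not help in every lab, so compare viability both ways and confirm differentiation with CD11b and CD68.
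4. The gate may exclude real cells among gel debris. Identify them with a nuclear stain and viability dye before gating on scatter, and add counting beads.

Run a cell-free gel to identify debris, and a known number of free cells through the whole protocol to measure handling loss. If recovery stays poor, stain and image in the gel, since the recovered minority may be unrepresentative.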